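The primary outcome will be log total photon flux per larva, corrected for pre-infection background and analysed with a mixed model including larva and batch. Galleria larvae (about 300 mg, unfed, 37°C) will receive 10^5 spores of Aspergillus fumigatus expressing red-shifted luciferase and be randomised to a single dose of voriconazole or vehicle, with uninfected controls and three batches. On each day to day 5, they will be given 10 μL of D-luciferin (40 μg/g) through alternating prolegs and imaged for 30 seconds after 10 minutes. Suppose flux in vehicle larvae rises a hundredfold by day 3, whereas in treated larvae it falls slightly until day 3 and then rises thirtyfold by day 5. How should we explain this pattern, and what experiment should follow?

We will read this pattern as temporary suppression followed by regrowth of surviving fungus, most likely as the single voriconazole dose is cleared. The next experiment will compare that dose with daily dosing and vehicle, with injection numbers matched.

Voriconazole can halt hyphal growth without sterilising the larva, so growth can resume once its concentration drops. Luciferin left over from earlier injections could in principle also raise later readings, but it cannot produce this rise. Even with no clearance at all, going from three doses to five would increase substrate by only about 1.7-fold, and light output rises at most roughly in proportion. That is far short of thirtyfold. Accumulation would also act from the first days, when treated flux was falling, and both groups receive the same luciferin schedule.

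In the follow-up, haemolymph voriconazole and fungal DNA will be measured in parallel larvae on days 1, 3 and 5. If waning exposure is the cause, the rebound should follow the fall in drug concentration, and daily dosing should keep flux low.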